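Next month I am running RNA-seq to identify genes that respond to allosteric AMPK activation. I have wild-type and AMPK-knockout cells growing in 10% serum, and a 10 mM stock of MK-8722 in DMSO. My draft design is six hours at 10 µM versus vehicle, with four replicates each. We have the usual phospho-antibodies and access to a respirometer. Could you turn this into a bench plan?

First find the lowest dose that strongly phosphorylates AMPK's substrates, and use that for sequencing. At 10 µM, MK-8722 can hinder mitochondrial ATP production, raising AMP and adding stress-responsive genes to your results. Your knockout cannot tell AMP-driven activation from drug-site activation, because each needs AMPK.

1. Expose wild-type cells to 0.1, 0.25, 0.5, 1, 2.5 and 10 µM for six hours in 10% serum. Match DMSO across wells, and include vehicle alone and phenformin to show what energy stress looks like. Do not set doses from purified-enzyme EC50 values, which vary enormously between assays.

2. Probe for phospho-ACC, phospho-raptor and phospho-Thr172. Take the lowest dose with strong substrate bands and Thr172 near baseline. Be wary wherever Thr172 keeps climbing after ACC levels off.

3. If a pilot is impossible, settle on about 1 µM. Dilute your stock tenfold in DMSO, then 1:1,000 into medium, which leaves 0.1% DMSO. Don't go ten times higher to compensate for serum binding you haven't measured.

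4. Compare oxygen consumption at the selected dose with vehicle. Alternatively, measure nucleotides and calculate energy charge as (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Active AMPK can cushion ATP loss and conceal mild stress, and good viability does not clear the mitochondria.

5. If Thr172 rises at the dose you need, investigate why, since the drug can also shelter it from phosphatases. Compare cells expressing wild-type γ1 with cells expressing AMP-insensitive R299G. Direct responses should survive in the mutant, whereas those driven by AMP should diminish.

6. Run your four replicates in both lines at the chosen dose, retaining the knockout to test AMPK dependence.

Trust your pilot over my suggested concentration. The evidence on respiration is thin and comes from short, serum-free treatments, and the window has not been established for transcription. Six hours in serum could move it, and another activator would need its own titration.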